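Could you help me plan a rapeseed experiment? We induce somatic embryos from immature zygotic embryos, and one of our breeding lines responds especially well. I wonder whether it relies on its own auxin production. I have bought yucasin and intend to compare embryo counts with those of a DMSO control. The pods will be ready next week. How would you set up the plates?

Most people would dissect directly onto yucasin. In Arabidopsis that can kill all the explants, so an absence of embryos may say nothing about auxin. The evidence is slim and may not carry over to rapeseed, so run a pilot.

Expose one batch immediately, and give another one day on inhibitor-free induction medium first. Include identically handled solvent controls for each. Track growth and bleaching apart from embryo number, then use a schedule and dose that keep explants alive. Interpret a zero only once you have confirmed that the treated tissue survived.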